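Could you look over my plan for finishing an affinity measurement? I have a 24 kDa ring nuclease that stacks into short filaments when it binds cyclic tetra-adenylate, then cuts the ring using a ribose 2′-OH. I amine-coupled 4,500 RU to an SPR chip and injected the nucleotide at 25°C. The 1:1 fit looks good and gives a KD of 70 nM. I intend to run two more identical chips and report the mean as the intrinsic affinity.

Use those chips to vary the protein density, because identical repeats could reproduce a large error. On a crowded, randomly coupled surface, neighbouring protomers can assemble into active enzyme. They cut the ligand, the weakly bound products leave, and the fit counts this as dissociation.

With fast product release, KD,app ≈ (koff + f × kcat)/kon, where f is the fraction of bound ligand in active oligomers. If koff is small, even slow cleavage can make binding look tens of times weaker. Do not count on stacking to tighten it.

Here is what I would do.

1. Obtain the fully 2′-fluoro ligand, incubate it with your enzyme, and confirm by HPLC that it survives.
2. Make six surfaces by coupling twofold protein dilutions from 1 µM to about 30 nM. Check Rmax = immobilised RU × ligand mass/protein mass. For your roughly 1.3 kDa ligand, 200 RU of protein gives at most about 11 RU.
3. Run both ligands over each surface in single-cycle mode, with threefold steps from 0.1 to about 200 nM, 120 s injections and 600 s dissociation.
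4. Plot the 1:1 KD against immobilised RU. This is the decisive result: a native KD that falls as density falls, beside a constant analogue KD, indicates turnover. If the analogue shifts too, investigate avidity or mass transport.
5. Report the native ligand's low-density plateau, checking that the analogue agrees. If you lose signal first, give an upper bound and offer the analogue as a surrogate, noting that fluorination may alter binding.
6. Cross-check by tethering through a single biotin on the stacking face opposite the pocket, which should hinder assembly.

The evidence for this effect comes from one protein, with cleavage on the chip inferred from controls. Let your own density series decide how far 70 nM needs revising.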